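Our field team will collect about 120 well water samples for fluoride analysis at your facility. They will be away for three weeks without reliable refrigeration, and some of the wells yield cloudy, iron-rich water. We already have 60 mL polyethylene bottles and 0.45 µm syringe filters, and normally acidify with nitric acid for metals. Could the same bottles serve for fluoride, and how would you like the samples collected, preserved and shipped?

Yes, the same type of bottle is ideal, but please fill a separate, unacidified one for fluoride at each well. Nitric acid interferes with the analysis and can release fluoride from any sediment. Fluoride needs no preservative or refrigeration.

1. Bring about 150 clean bottles for fluoride, avoiding any that have been acid washed, and two or three filters per cloudy well.

2. Purge each well until pH and conductivity stabilize, and record both, along with the water's appearance.

3. Filter immediately at 0.45 µm, since iron precipitates on contact with air and can carry some fluoride with it. Discard the first 5 mL, rinse the bottle with filtrate, then collect at least 50 mL. Replace clogged filters rather than forcing them. The results will represent dissolved fluoride.

4. Cap tightly and label with the well, date, time and "fluoride, no acid". Colored tape helps prevent mix-ups, as does closing this bottle before opening the acid.

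5. Collect a duplicate at every tenth well, and a blank of deionized water through a syringe and filter at least weekly.

6. Store the bottles in a shaded, insulated box, protected from freezing and hot vehicles.

7. Ship at ambient temperature, upright in sealed bags, with the sample list and custody form.

The main constraint is the usual 28-day holding time, which leaves only a week for the earliest samples. Please send the first half midway if possible. Otherwise, ship overnight on return and give us the date beforehand so we can run the oldest first. For regulatory work, check before departure whether your program requires cooling or unfiltered samples.

Some filtered samples may still develop an orange deposit. The effect on fluoride is usually small, so just note it, without adding acid or refiltering, and we can check those bottles. If a sample will not filter at all, send it unfiltered, unacidified and clearly marked.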